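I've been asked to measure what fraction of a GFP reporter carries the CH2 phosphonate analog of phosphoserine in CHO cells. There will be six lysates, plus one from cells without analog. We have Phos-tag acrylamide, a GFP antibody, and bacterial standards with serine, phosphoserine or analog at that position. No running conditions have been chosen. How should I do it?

There are three species here, but I only need to tell one from the rest. Insisting on resolving everything can degrade the one signal that matters, as extra separation time also lets bands spread. If I tune the gel to split serine from phosphoserine, I risk undercounting the analog.

The pKa would have me expect a slight shift needing a long run. Yet the analog protein can run far above both others and goes diffuse with time. That is unexplained and not widely tested, so my standards will set the timing.

I'll begin with 8% gels at 25 mA for 100–120 minutes and take the shortest run with a sharp, separate analog band, leaving the other two merged. After blotting the whole resolving gel, I'll check that the high band is absent without analog and divide its intensity by the sum of both bands.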